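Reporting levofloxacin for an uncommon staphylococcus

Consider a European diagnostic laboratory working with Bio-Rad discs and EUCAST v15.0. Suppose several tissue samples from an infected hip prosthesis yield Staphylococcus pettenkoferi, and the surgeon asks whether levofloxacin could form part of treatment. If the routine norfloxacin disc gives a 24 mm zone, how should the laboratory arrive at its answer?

The natural first move is to note that 24 mm exceeds the 17 mm cutoff and exclude levofloxacin resistance. In S. pettenkoferi this is unsafe, because resistant isolates can pass with just such a zone. The species typically gives about 36 mm, which possibly leaves room for considerable shrinkage above the cutoff. Alternatively, norfloxacin may detect some forms of resistance poorly. Measuring the levofloxacin minimum inhibitory concentration (MIC) works in either case, and is the default even for large zones.

After MALDI-TOF identification, the isolate is subcultured twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours. A 0.5 McFarland suspension in 0.9% NaCl is prepared for broth microdilution and a parallel disc test on Mueller-Hinton agar, with the diameter recorded. A resistant MIC in an isolate that passes can be rechecked by levofloxacin gradient strip.

The surgeon's answer therefore waits for the MIC. The laboratory reports resistance above 1 mg/L, and susceptibility at increased exposure above 0.001 up to 1 mg/L.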